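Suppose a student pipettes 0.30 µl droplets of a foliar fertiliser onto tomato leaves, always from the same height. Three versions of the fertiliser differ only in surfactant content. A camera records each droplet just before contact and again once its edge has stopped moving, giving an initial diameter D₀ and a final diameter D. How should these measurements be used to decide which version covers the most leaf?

Begin with what the camera sees. A pipette delivers liquid volume V, but a surfactant solution may also enclose air. If air occupies a fraction φ of the droplet, its outline contains V/(1 − φ), so

πD₀³/6 = V/(1 − φ).

The liquid alone would form a sphere of diameter Dₗ = (6V/π)^(1/3), here 0.831 mm. Substitution gives

D₀ = Dₗ/(1 − φ)^(1/3).

The conventional spreading factor is therefore

β = D/D₀ = (D/Dₗ)(1 − φ)^(1/3).

The first factor describes coverage by a fixed amount of liquid. The second reflects only air, and removes about a fifth of the score when φ is one half. If stronger solutions trap air more often, β can decline even as footprints grow.

It follows that the student should rank by settled area A at a common time, traced from above or approximated as πD²/4. For a dimensionless score, √(4A/π)/Dₗ drops the unwanted factor.

The geometry is exact for spheres, but the link between concentration and bubbles rests on sparse observations. Test it by examining the frames and calculating φ = 1 − (Dₗ/D₀)³ for each version.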